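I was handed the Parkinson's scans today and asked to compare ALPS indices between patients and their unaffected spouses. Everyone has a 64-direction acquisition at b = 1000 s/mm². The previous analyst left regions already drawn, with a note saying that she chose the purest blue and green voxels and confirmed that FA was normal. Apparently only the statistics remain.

Her checks were colour and FA, and neither excludes a minority of left–right fibres. Those would push Dxx and ALPS upwards, possibly more in the spouses, mimicking a disease effect.

I'll compute the second-to-third eigenvalue ratio, black out everything over 1.8 on the colour maps, and redraw blind within what remains of each band. The threshold has little validation, so first I'll see whether it catches known crossings while leaving coherent tracts. I'll report her values beside mine, remembering that this selection tends to lower the index even without crossings.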